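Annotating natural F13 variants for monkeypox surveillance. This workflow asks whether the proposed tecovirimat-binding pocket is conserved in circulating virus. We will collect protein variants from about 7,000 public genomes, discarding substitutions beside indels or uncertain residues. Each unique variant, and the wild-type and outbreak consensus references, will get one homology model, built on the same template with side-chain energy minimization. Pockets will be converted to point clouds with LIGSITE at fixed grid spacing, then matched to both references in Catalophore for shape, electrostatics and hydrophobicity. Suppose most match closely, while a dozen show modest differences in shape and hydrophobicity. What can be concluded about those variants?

Let's follow a sequence through and ask what each step adds. The filter removes doubtful calls, although it also hides any real changes beside indels. The shared template gives every variant nearly the same backbone, so some of the close matching is built in.

Minimization relieves clashes, but model building and relaxation can also leave unchanged side chains in different conformations. LIGSITE then turns those positions into yes-or-no grid points, and fixed spacing does not fix the grid's placement relative to the protein. One shifted side chain at the pocket mouth can add or remove a whole lobe. Catalophore calculates properties over that altered cloud, so shape and hydrophobicity can change together from a single artefact.

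How large would this need to be? We are comparing proteins that mostly differ by one or two residues, often far from the pocket. A rotamer switch moves atoms by roughly one to several ångströms, as much as or more than we expect from such substitutions. The closely matching majority shows that the pipeline is usually stable, but occasional switches would produce exactly this small tail. With one model each, we cannot separate the two.

We should also ask whether we have the right cavity. Tecovirimat acts at an F13 dimer interface, so a proposed pocket in a monomer may miss the relevant contacts, and even a perfect match would not establish susceptibility.

We can conclude only that those twelve models differ, and where the substitution is remote from the pocket, modelling variation is the likelier cause. We should map the substitutions, then rebuild variants and references repeatedly with varied starting rotamers and grid placements, retaining only differences beyond the reference-to-reference spread. Meanwhile, we can report sequence conservation of the pocket-lining residues, but should not annotate the dozen as having altered pockets or drug responses.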